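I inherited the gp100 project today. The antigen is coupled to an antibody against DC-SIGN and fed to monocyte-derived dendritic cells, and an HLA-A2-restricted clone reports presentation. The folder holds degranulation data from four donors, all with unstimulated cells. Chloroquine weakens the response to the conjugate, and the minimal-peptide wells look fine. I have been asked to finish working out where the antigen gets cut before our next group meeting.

My first impulse is to say endosomes, but what do those peptide wells prove? Excess peptide probably saturates the clone even on cells with fewer HLA molecules, whereas scarce processed peptide would not. Three hours in 25 µM chloroquine can lower surface HLA-A2 without disturbing that control. The evidence is slim, and the loss might explain little or all of the inhibition, so I need my own measurement.

Staining therefore comes first, for every drug, at the assay's dose, duration and activation state. Per donor, I will calculate (drug fluorescence − background)/(vehicle fluorescence − background). I will also dilute the peptide until it stimulates as weakly as the conjugate and retest the drug there. If both checks hold steady, the confound is unlikely. If HLA-A2 drops, I can only report drug sensitivity, with processing and MHC-I availability unresolved. That is also all the unstained data allow, however well the donors agree. Bafilomycin would need the same scrutiny.

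For the route itself, I will rely on drugs that spare HLA-A2 and viability, starting with 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor. Each goes in 30 minutes early and stays through the three-hour pulse. If both proteasome inhibitors work, I will suspect cytosolic processing and confirm it by blocking TAP.

The other big gap is activation. TLR4 signalling can make the same antigen proteasome-dependent, so I need the whole panel with and without 100 ng/ml LPS, and a conclusion for each. That switch may not apply to our conjugate. LPS goes in with the antigen, because overnight pretreatment could cost me roughly nine-tenths of the DC-SIGN.

Finally, reversible inhibition fades after washing, so I will read CD107a/b after 45 minutes of coculture. A parallel plate will give overnight interferon-γ, which can reveal an LPS boost that the short assay misses.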